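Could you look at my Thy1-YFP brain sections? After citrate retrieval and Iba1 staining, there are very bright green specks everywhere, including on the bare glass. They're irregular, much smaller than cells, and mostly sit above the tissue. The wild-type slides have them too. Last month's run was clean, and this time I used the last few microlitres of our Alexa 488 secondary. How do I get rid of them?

These are almost certainly aggregates from the dregs of the secondary. Specks on bare glass and wild-type slides rule out YFP and tissue autofluorescence.

Use a fresh vial, spin it at 10,000 g or more for 10 minutes at 4°C, and pipette from the top. Wash three times for 10 minutes in PBS with 0.1% Tween, keeping the sections wet throughout.

To confirm, compare drops of diluted old secondary (rinse the tube if it's empty), fresh secondary and buffer alone under coverslips. If the buffer has specks too, remake it and your block, and filter both at 0.22 µm.

For the existing slides, soak off the coverslips and wash overnight at 4°C, though some specks will stay. Since they mostly sit above the tissue, confocal planes below them may be usable.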